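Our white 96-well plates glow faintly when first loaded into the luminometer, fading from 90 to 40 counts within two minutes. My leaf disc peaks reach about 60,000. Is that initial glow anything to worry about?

No, that glow is nothing to worry about. White plates commonly phosphoresce after exposure to room light, and the emission dies away in the dark, just as you describe. Even the starting value of 90 counts is only 0.15% of your 60,000 peak, and the 50 counts of drift are far smaller than the usual variation between leaf discs. Your existing data are fine, and there is no need to change plates.

The glow should also be nearly gone by the time it could matter, since a typical elicitor response in leaf discs takes a few minutes to get going and peaks at roughly 10 to 20 minutes. I would carry on as you are, keeping mock wells on each plate and subtracting their mean at each time point, which removes most of the drift along with the ordinary background.

If you later want to measure very weak responses, of a few hundred counts, or time the onset precisely, these steps will give you a flatter baseline:

1. Keep plates in a drawer or under foil, and load them away from sunlight and bright lamps.
2. Let the loaded plate sit in the reader for about five minutes before adding elicitor. This also lets the delayed light emission from chlorophyll in the discs fade.
3. Record a few baseline cycles, then add elicitor by injector, or quickly with a multichannel pipette in dim light. Do any waiting before this addition so that you catch the start of the burst.

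With peaks like yours, light leaking between wells is more likely to affect a low reading than the glow is. Even 0.5% crosstalk would add 300 counts to a neighbour, so leave an empty column between your strongest responders and any mocks or weak samples that you need to measure accurately.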